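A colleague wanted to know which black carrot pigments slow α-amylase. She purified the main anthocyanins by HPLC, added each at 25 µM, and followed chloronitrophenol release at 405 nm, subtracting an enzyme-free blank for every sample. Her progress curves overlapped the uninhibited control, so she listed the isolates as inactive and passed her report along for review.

The verdict of "inactive" is premature. Even purified black carrot preparations can inflate apparent product release enough to conceal 10–25% inhibition, and enzyme-free blanks do not correct this. Before ranking anything, she should measure rates by single-injection calorimetry: inject enzyme into substrate with and without each isolate, at 100 µM and again at 25 µM. Lower initial power and a longer reaction, with similar total heat, indicate inhibition. If only calorimetry detects it at 25 µM, she should rank by calorimetry. Findings vary between laboratories, so her own isolates need this check.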